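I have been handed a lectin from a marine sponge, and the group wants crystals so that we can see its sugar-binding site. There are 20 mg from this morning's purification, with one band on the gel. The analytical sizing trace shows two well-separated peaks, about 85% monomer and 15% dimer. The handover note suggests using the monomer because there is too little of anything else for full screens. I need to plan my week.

Two forms only give resolved peaks if any exchange between them is slow compared with the run. So I can screen them as different samples, but I cannot assume this morning's ratio is final. By the end of the week, dimer could be the majority.

I'll leave 8 mg at 4 °C, at several mg/mL because dilution favours monomer. The other 12 mg gets separated and plated today.

Then I need identical daily injections of the reserve for three days or more, dividing dimer area by the sum of both areas. A plateau is my cue for the second preparative run. Growing void material or falling recovery would end the wait early, and an unchanging ratio would make further ageing pointless.

Plates must be ready beforehand, so both pools go straight into matching screens at equal mg/mL. If each pool regenerates the other, I'll be tempted to merge them. I shouldn't, since perhaps only one crystallizes, and only before it drifts. The precedent is a single protein, so my monomer still deserves equal treatment.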